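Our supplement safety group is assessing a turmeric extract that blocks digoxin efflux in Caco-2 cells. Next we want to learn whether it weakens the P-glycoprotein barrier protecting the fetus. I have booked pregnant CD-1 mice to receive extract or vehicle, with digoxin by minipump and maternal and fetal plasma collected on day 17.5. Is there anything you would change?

Swap digoxin for paclitaxel, or the extract may look falsely harmless. In mice, placental P-glycoprotein lies between two syncytial layers connected by gap junctions. Slim, poorly permeable digoxin probably passes through these channels and avoids efflux, however well it performs in Caco-2 cells. Bulky, lipophilic paclitaxel responds far more strongly.

Infuse about 3 µg/h subcutaneously for 48 hours and confirm a plateau. Measure plasma binding in both groups by equilibrium dialysis, then multiply fetal-to-maternal ratios by the fetal-to-maternal ratio of unbound fractions. The mechanism remains unproven, so verify sensitivity with a known inhibitor.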